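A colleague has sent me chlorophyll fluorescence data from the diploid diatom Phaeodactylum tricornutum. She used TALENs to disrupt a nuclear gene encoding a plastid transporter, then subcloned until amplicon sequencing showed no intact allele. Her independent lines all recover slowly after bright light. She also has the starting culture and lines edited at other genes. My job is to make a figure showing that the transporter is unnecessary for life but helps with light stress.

A quick figure could label an essential transporter dispensable and blame it for a defect caused by other variants. This diatom is heterozygous, and repairing a TALEN cut can erase that heterozygosity over long distances. Perhaps only cells changed in that way tolerate the knockout. Her lines would then agree, with flawless amplicons. I don't know how likely that is here, but their genomes can show whether I should worry.

I'll request whole-genome reads for the starting culture, each knockout, her other edits, and any single-allele mutants. For each position heterozygous in the starting culture, I'll compute alternate / (reference + alternate) and map runs near zero or one. Doubling each 500-base window's depth and dividing by the nuclear median, with organelles excluded, gives me copy number.

The comparison matters most. Tracts just as common in her other edits would point to editing or subcloning. Tracts unique to knockouts, retaining one shared haplotype, would suggest selection.

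If every knockout is extensively homozygous, my caption will call the fluorescence result confounded. Complementing each line could settle function in that background. Essentiality would still require repressing a covering copy in verified heterozygous cells and sequencing whatever grows.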